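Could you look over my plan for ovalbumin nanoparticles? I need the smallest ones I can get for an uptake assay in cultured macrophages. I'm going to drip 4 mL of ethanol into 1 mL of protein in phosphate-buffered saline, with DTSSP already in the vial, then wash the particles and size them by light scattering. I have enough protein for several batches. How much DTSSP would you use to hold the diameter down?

Try none during the ethanol addition. DTSSP present at that stage can enlarge protein particles instead of holding them small, though this needs checking for ovalbumin. Desolvate three aliquots with zero, low and high doses. Pellet the zero-dose batch, redisperse it in buffer, crosslink with 5 mM DTSSP for an hour at 4 °C, and quench with Tris. Wash and sonicate all three alike, then measure diameter and protein recovery. If the batch crosslinked afterward is smallest and retains enough protein, use that procedure for your uptake assay.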